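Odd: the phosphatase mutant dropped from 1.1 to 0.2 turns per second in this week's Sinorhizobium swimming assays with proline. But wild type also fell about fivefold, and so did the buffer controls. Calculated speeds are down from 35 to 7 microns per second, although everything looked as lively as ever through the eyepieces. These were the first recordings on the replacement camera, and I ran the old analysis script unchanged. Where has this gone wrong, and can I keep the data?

Almost certainly the new camera records about five times faster than your script assumes, and you can keep the data. If you filmed at 150 frames per second and the script assumes 30, for example, each real second is counted as five, so speeds and turn rates both fall fivefold in every sample. A wrong pixel size alone would change speeds but wouldn't rescale turns per second.

1. Find the true frame rate from the original timestamps or acquisition log, and compare it with the script's value. Exported video headers may only give a playback rate. If the metadata are missing, film a running stopwatch with the same settings.
2. Image a stage micrometer with the same objective, adapter and binning. The matching fivefold drops suggest the scale is close, but a modest difference could be hiding underneath.
3. Update everything defined in frames, including smoothing windows, minimum track length, linking distance and the interval over which turns are measured. Cells now move less between frames, so position jitter and body wobble can pass for turns.
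4. Rerun the raw movies rather than multiplying the results by five. Check that wild type in buffer returns to its usual values, with speeds near 35 microns per second, and compare detected turns with your own calls on a dozen tracks.

The quickest confirmation is to run every fifth frame of one wild-type movie through the unchanged script. If the old numbers return, you have your explanation. Provided the ratio really is five, subsampling is also the easiest way to make this week's results comparable with the earlier ones. If the frame rates appear to match, step through a movie looking for duplicated frames introduced during export, and re-export from the originals.

Hold off interpreting the mutant until you've compared it with the reanalyzed controls from the same day, and have the script read the frame interval from each file from now on.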